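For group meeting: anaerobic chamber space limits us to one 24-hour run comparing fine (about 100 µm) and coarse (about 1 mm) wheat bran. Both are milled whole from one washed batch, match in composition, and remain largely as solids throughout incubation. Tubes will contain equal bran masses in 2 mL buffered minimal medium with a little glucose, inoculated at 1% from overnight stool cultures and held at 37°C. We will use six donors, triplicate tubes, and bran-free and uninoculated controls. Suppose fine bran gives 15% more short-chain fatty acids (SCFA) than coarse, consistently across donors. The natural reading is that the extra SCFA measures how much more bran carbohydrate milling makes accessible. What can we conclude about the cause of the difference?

Your matched batch and equal masses rule out a difference in starting composition, and the uninoculated tubes cover acids coming from the bran itself. Consistency across six donors would make a real size effect convincing.

Reading SCFA as a measure of available carbohydrate, though, works best with dissolved substrates, which act mainly as food. Your bran stays solid, so it is also a place to live. At equal mass, particles ten times smaller offer roughly ten times the external surface. Starting from a 1% inoculum, that could speed colonisation, favour different organisms and bring cross-feeding partners together. SCFA at 24 hours could then rise even if the amount of accessible carbohydrate were unchanged, though evidence for such a rise is mixed across labs.

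Could that produce 15%? The glucose may well be exhausted in every tube, but its products need not be the same. Attached communities might convert more lactate or succinate into measured SCFA, and the same applies to intermediates from bran. Without knowing those amounts, we cannot dismiss a difference this small. Subtracting the bran-free control does not help, because it lacks both the food and the surface.

Your result would therefore show that fine bran yields more SCFA at 24 hours under these conditions. Greater accessibility is a plausible cause, but the 15% would not measure it.

For your one run, I would add glucose-medium tubes containing inert particles of each size, matched to the bran by volume, reducing triplicates to duplicates if space requires. A similar gap there would implicate surface effects, although no gap would not fully exclude them on bran. I would also measure total carbohydrate remaining in the bran tubes against the uninoculated ones, which needs no chamber space. Report a particle-size effect on SCFA, and attribute it to greater bran use only as far as the carbohydrate loss supports that.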